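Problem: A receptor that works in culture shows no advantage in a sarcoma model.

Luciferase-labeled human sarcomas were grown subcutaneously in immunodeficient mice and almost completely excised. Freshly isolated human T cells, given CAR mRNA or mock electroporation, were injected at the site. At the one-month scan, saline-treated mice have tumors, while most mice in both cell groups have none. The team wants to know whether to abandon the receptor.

Likely cause: The endpoint has reached its ceiling. Unexpanded human T cells delivered onto minimal residual tumor can eliminate roughly 80–100% of tumors within weeks, even if they hardly kill in vitro. Alloreactivity and high local effector-to-target ratios are possible explanations. A tie at one month therefore says little about the receptor. Adding animals rarely helps, since distinguishing 95% from 85% takes about 140 per arm.

Remedy: Repeat the experiment as follows. The first change matters most.

1. Make tumor burden during days 2–8 the primary endpoint, when the transient CAR should be active and background regression has barely begun. Scan after excision and about every two days. Subtract each mouse's baseline log bioluminescence from its later values, and compare with mock cells from the same donor. Retain remission as a secondary outcome.

2. Consider expanding the cells for about five days. Expect less graft-versus-host disease and less background clearance, although about half of controls may still remit.

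3. Set a postoperative imaging cutoff for enrollment. Aim for about 90% removal, because leaving a quarter of the tumor can make every arm progress.

4. Pilot each donor. Record how long CAR expression lasts, when mock regression starts, and the standard deviation, σ, of the log change. Then lock the analysis window.

5. Allocate about 16(σ/Δ)² + 1 mice per arm, where Δ is the difference worth detecting. If Δ is twice σ, that means five.

6. Include saline and irrelevant-CAR groups. Credit the receptor only if it separates early from both mock and irrelevant-CAR cells. Outperforming saline is insufficient.

Limits: These approximate rates rest on sparse evidence from subcutaneous glioblastoma, and the window is established only for two doses of expanded cells. Use the pilot to check sarcoma, single doses or unexpanded cells. Do not assume the same background for bulky or intracranial tumors, systemic delivery or immunocompetent hosts.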